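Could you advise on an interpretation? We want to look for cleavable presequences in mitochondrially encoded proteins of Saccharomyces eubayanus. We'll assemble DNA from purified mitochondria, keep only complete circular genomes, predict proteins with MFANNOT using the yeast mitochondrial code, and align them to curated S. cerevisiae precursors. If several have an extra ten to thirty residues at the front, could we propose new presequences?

Nuclear copies of mitochondrial genes would be most people's concern, but complete circles from purified organelles take care of that.

What troubles me is that your discovery would lie exactly where software has drawn an edge. Wherever the signal accepted for an edge also occurs freely in the background, predictions spill outward, and the spill can look like biology.

With the yeast code, table 3, MFANNOT accepts AUA as a start. That codon abounds in AT-rich flanks and isn't an established initiator here. The resulting false extensions are estimated at a few to a few dozen residues, so your result couldn't distinguish a presequence from translated spacer.

Call the gene boundaries again under table 4 (`-g 4`), which avoids these AUA starts without introducing premature stops. Extract and join the exons, then translate them yourself under table 3, because that remains the correct code for Saccharomyces. Repeat the alignments with those proteins. An overhang that began at AUA and now disappears gives no support for a presequence, unless you have direct evidence of initiation there. One that begins at AUG and survives is a candidate to test experimentally.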